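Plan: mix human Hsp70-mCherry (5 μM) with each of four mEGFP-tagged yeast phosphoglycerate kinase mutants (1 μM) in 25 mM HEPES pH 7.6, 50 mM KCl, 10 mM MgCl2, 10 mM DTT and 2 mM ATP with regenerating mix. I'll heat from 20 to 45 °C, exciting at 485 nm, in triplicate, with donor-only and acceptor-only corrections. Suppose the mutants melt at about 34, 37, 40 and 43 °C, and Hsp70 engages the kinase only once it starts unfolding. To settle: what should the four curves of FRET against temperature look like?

Let's put temperature along the bottom and corrected FRET up the side. While the kinase is folded, we have separate proteins at micromolar concentrations, tens of nanometers apart on average, so transfer is essentially zero. As unfolding exposes binding sites, Hsp70 brings mCherry close to mEGFP and the signal rises.

We should ask whether the chaperone survives the ramp, because if it unfolded first, all four curves could follow its transition. That would have to happen in the middle to upper thirties to erase the ordering. Human Hsp70 works at heat-shock temperatures, and bound nucleotide stabilizes it, so with 2 mM ATP and magnesium we'd expect at most some effect at the very top.

Next, ATP favors rapid substrate release, and we have no J protein to help trap the complex. To lose the signal, we'd need an effective dissociation constant far above our 5 μM Hsp70. But an unfolded kinase offers several sites and itself stimulates hydrolysis, so partial occupancy is likely. That limits the height of the curves without changing their order.

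Finally, both fluorophores dim on heating, and 485 nm light directly excites a little mCherry, which is in fivefold excess. This could rival a small FRET signal, but our single-label corrections remove it when applied at each temperature.

So we draw four low, flat baselines that turn upward in order of stability, roughly 3 °C apart. Each rise begins a few degrees below that mutant's melting point, since some molecules are already unfolded and Hsp70 binding pulls the equilibrium their way. The 34 °C mutant rises first and is the likeliest to level off into a full sigmoid, followed by the 37 and 40 °C mutants. The 43 °C mutant rises last and will probably still be climbing at 45 °C. The heights may differ, and the FRET midpoints should track the melting points without necessarily equaling them.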